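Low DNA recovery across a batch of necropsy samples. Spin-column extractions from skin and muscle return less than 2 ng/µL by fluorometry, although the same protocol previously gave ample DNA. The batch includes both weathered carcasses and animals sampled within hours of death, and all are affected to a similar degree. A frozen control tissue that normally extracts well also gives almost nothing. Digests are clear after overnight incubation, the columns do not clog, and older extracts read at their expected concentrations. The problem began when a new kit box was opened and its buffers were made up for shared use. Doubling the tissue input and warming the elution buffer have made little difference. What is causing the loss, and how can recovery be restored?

The likeliest cause is a wash buffer made up without the correct ethanol, which strips DNA from the column. The failed control implicates the reagents, while clear digests and normal older readings argue against lysis or measurement problems.

1. Prepare unopened wash concentrates with the stated volumes of fresh 96 to 100% ethanol. Use that ethanol for the binding step too, since diluted stock also reduces recovery.
2. Split a control digest and compare suspect and fresh reagents on the new columns, keeping the flow-throughs. Recovery with fresh reagents confirms the fault.
3. If both fail, test binding buffer and columns from another lot and contact the supplier.

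Hold the remaining tissue until the control works, then re-extract at normal input. Discard faulty buffers, and date and initial their replacements.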